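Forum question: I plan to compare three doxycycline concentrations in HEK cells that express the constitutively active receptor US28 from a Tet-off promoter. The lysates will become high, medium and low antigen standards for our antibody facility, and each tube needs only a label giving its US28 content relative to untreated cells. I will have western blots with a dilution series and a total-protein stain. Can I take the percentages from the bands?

Best answer: Yes. Bands mislead when they are used to infer activity, because US28 inositol phosphate signaling falls far less than its protein does. A claim about activity would need a signaling assay against receptor-null cells. Your labels state only how much protein is present, and leftover signaling cannot change that.

Use exposures within the linear range of your dilution series, subtract local background, normalize to total protein, and divide by the untreated value. Report any invisible band as below the detection limit. Go ahead and label the tubes from the blot.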